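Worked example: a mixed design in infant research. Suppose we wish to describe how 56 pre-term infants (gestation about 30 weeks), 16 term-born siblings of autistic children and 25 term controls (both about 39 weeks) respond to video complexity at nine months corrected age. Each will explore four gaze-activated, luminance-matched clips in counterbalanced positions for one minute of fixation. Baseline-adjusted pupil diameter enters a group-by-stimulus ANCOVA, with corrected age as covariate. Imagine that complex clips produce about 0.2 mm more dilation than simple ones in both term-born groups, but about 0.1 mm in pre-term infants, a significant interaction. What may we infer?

The interaction tells us that the effect of complexity differs between groups. Each infant supplies its own comparison of complex and simple clips, while baseline adjustment, luminance matching and counterbalancing deal with resting pupil size, brightness and position. The means locate the difference in the pre-term group, and planned contrasts would give its confidence interval.

We might pause over the covariate. At nine months corrected age, the pre-term infants have lived about nine weeks longer outside the womb. Could that masquerade as a group effect? Corrected age equates time since conception, so these infants have had no more total time to mature. Their longer postnatal experience is part of what being born early means, and matching on time since birth would instead leave them two months younger developmentally. The distinction would matter if we claimed to know which aspect of prematurity caused the difference. Our aim is to describe the groups, and corrected age is the appropriate basis for doing so.

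We may therefore infer that, at nine months corrected age, pre-term infants show a smaller pupil response to video complexity than term-born infants: about 0.1 mm against 0.2 mm, or roughly half. The siblings of autistic children, within the precision that 16 infants allow, respond much like the term controls.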